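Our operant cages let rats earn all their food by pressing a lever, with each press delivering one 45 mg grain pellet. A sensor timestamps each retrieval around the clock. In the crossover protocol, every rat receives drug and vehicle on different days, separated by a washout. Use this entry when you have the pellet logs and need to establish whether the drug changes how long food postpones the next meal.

1. Group retrievals into meals with one pause criterion and multiply counts by 0.045 g, because the model works in grams.

2. Track gut contents, since a short run of pellets often tops up an earlier meal. Starting from zero after a long pause, update G at each meal's end to max(0, √G − k × gap/2)² + grams, where gap is the preceding pause.

3. Hold k constant across sessions so that they share a scale. Choose it by predicting held-out vehicle intervals, and repeat the analysis at half and one and a half times that value.

4. Fit `interval ~ G * treatment + (1 | rat)` to the complete intervals following meals, separately for light and dark. This distinguishes baseline waiting, the intercept, from delay per gram, the slope. Minutes per pellet blends them and flatters small meals.

5. Compare slopes and predicted intervals at equal G, remembering that slowed emptying can imitate increased sensitivity.

6. Plot a moving average against the fitted line, because the supporting evidence comes mainly from rats on one chow and may not transfer to earned pellets.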